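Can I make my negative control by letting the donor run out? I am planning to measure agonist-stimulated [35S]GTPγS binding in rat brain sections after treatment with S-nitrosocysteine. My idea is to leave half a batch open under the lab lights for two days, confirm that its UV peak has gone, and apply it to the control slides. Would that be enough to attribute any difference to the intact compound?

Use buffer as your control, and show specificity by dithiothreitol reversal and several fresh S-nitrosothiols. S-nitrosocysteine aged your way nearly eliminates receptor-stimulated binding in these sections, although fresh donor enhances muscarinic responses. Losing the UV peak does not make it inactive. Is a breakdown product responsible? Possibly, though an altered synthesis mixture is just as reasonable a guess. To check your old stock, compare it with buffer, fresh donor and equally aged thiol-free vehicle on adjacent sections, with and without agonist. Unless it matches buffer, leave it out.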